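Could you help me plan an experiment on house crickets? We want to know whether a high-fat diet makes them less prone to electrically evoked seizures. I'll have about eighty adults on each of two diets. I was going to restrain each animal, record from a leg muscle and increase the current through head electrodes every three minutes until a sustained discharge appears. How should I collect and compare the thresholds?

Design this so that you can interpret the crickets that never seize. In adult fruit flies with neuronal AP-2µ knockdown, a 5–30 V series triggers seizures in few animals, while a 20–30 V series triggers them in most. The overall schedule is the likely explanation, and certain other fly genotypes show hardly any gap. In crickets, this is a possibility to test before crediting the diet.

1. Use spare animals to choose a current range and define a seizure.
2. Randomly divide each diet group between the full series and its upper half. Keep the maximum, increments, rests and recording conditions identical, and mix all four groups within sessions.
3. Within each diet, compare the fraction seizing by the maximum. This is the key comparison, because fixed thresholds predict agreement.
4. Summarize first-seizure current separately, using only responders from the full series.

If the series agree, compare the diets on the fraction seizing. If the shorter series brings out more seizures, report the diet comparison for each schedule and do not score full-series non-responders as having high thresholds.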